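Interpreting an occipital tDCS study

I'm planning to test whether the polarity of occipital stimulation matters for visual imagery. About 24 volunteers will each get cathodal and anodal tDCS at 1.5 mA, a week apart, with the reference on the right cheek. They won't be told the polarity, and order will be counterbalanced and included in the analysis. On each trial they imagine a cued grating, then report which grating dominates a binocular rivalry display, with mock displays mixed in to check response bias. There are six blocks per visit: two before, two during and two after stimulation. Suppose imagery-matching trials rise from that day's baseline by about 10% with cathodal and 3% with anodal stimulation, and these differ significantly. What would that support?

My readout is how often the imagined grating wins rivalry, which reflects the sensory trace imagery leaves, along with any reporting bias. What would I see if stimulation did nothing? Practice could lift scores from the early to the late blocks, but it should do so about equally under both polarities. To create a seven-point gap, it would have to be roughly three times larger on cathodal days. With order counterbalanced and modelled, and each visit compared with its own baseline, I see no good reason for that. Practice could explain the shared rise, but hardly the difference.

Could people simply report the cued grating more often under one polarity? They aren't told which they receive, and the same current at the same sites should feel broadly similar. A bias large enough to matter should also appear on the mock displays, so if those stay flat I would dismiss it.

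The remaining limit is that, without sham, I don't know the unstimulated trend. If it were 3%, cathodal stimulation would be helping, while if it were 10%, anodal stimulation would be hindering. Either way, polarity would matter.

I would take the result as support for a polarity-dependent effect of this occipital montage on imagery strength as measured by rivalry priming, with cathodal stimulation giving about seven points more gain than anodal. That answers the question as posed. A sham session would be needed only to say how much each polarity raises or lowers imagery relative to no stimulation.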